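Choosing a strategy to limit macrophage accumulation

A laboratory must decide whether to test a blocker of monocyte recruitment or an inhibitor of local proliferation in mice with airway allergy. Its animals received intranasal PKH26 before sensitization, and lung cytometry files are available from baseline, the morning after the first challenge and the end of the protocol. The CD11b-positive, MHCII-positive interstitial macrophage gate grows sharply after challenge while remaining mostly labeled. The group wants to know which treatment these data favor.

The data appear to favor targeting proliferation, but only if the labeled events are macrophages. Dendritic cells share these markers and can acquire dye for a short time during challenge, propping up the labeled fraction and concealing recruitment. Clean baseline, final or saline samples cannot exclude this, nor can unlabeled monocytes and granulocytes.

Begin with the allergen-exposed files from the challenge period. Separate dendritic cells by low CD68, or by CD64 and MerTK, and set positivity against an undyed, allergen-exposed lung. If these are missing, repeat that harvest with three or four mice per group. Compare labeled counts and fractions (positive cells divided by gate total) with labeled saline controls. Uptake is poorly characterized, so follow a negative result with a late-challenge harvest.

Next, recalculate the macrophage fraction with dendritic cells strictly excluded. Interstitial labeling can occur with intranasal dye, so use that gate's own baseline. Expansion at a stable fraction, backed by Ki67, favors the proliferation inhibitor. A decline leaves both recruitment and dye dilution open.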